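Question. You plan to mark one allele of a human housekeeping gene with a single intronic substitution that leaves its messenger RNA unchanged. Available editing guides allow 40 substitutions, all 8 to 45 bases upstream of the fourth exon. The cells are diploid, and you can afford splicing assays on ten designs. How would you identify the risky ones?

Model answer. The tempting shortcut is to let one score divide harmful from harmless. Any lone criterion, though, clears the true cases that show themselves differently. A brain-response test that examines only a modulated tone's central frequency, for instance, labels some listeners unresponsive although they respond at a side frequency.

A SpliceAI cutoff would be that narrow test. This interval is where most branchpoints lie, and disrupting one can give a modest or zero score, for reasons unknown. Even a very low cutoff could thus approve a marker that spoils the transcript.

Alongside SpliceAI, I would therefore compare every design with experimental and predicted branchpoint maps. Changes at a branchpoint or the two bases upstream count as risky whatever their score, with the branchpoint and position −2 ranked worst. So does any new acceptor dinucleotide between branchpoint and natural acceptor. I would avoid both classes and assay the finalists for exon skipping and intron retention.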